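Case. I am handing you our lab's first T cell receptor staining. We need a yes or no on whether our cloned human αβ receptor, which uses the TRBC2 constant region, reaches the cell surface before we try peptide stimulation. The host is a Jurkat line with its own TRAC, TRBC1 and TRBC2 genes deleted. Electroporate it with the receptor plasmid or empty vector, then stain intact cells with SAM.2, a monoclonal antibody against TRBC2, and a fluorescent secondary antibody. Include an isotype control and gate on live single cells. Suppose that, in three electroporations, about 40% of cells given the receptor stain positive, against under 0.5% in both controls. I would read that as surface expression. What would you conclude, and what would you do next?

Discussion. Forty percent against under half a percent, three times over, is far beyond noise, so I need only ask whether something other than surface receptor could produce it.

Could the antibody be seeing a host chain? Ordinary Jurkat cells have their own receptor, and an introduced chain can bring a leftover partner to the surface. Here TRAC and both TRBC genes are deleted, so that explanation fails. The antibody also matches the constant region in the construct.

Could it be seeing protein trapped inside? Electroporation makes membranes leaky, but surviving cells reseal long before the plasmid is expressed, and the stain is on intact cells gated for viability. Stickiness caused by the pulse, or by the secondary antibody, should appear with empty vector too. Stickiness peculiar to receptor-expressing cells should appear with the isotype. Both controls are clean.

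I pause longer over the fact that SAM.2 reports only the beta chain. Might beta get out alone? From what I know of receptor assembly, unpaired chains are largely retained in the endoplasmic reticulum, and efficient export requires alpha, beta and the CD3 subunits, which Jurkat supplies. Immature thymocytes can export beta with a surrogate alpha chain, but Jurkat cells lacking alpha characteristically lose surface receptor. That makes lone beta a poor explanation for such a large population, and I do not expect an added CD3 stain to change the decision.

Does the negative 60% trouble me? It does not, because transient electroporation normally reaches only part of a culture, and the question is whether the receptor can get to the surface at all. The stain cannot tell me whether it recognizes its peptide, but that is exactly what the next experiment asks.

None of these alternatives holds up, so I would conclude with high confidence that yes, the cloned receptor reaches the cell surface. I would go straight on to the planned peptide stimulation with cells presenting the appropriate HLA molecule.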